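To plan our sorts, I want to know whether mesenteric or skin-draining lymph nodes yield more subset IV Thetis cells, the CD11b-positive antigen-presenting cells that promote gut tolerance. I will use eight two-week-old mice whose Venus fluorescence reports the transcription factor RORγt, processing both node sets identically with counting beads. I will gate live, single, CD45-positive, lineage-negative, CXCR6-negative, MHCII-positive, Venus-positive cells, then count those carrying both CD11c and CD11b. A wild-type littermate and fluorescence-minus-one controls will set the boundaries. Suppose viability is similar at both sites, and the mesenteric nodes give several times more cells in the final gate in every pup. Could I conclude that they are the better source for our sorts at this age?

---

What matters for a sort is how many of the right cells we recover from each pup. Mesenteric and skin-draining node sets differ in size, so a higher count could simply reflect more tissue. That would matter if we were claiming enrichment, but a larger node set that supplies more cells is still the better source, and the beads give us that absolute yield.

The tissues might also release their cells unequally, since they differ in fat and stroma. Identical processing and similar viability make selective damage an unlikely explanation for a severalfold gap. Some difference in release could remain, but it would apply equally on sorting day, so it is part of the yield we want to measure.

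A more serious question is whether the gate captures the same cells at both sites. Mesenteric nodes contain many group 3 innate lymphoid cells that express RORγt and MHCII, but excluding CXCR6 removes most of them, and requiring both CD11c and CD11b makes substantial carryover unlikely. The lineage gate removes RORγt-positive T cells. Ordinary dendritic cells and macrophages could enter through autofluorescence or spillover, which the wild-type littermate and fluorescence-minus-one controls address. To erase even a threefold advantage, contaminants would have to make up at least two thirds of the mesenteric gate, which is implausible with these markers. Any contamination on the skin-draining side would only make us underestimate the advantage.

Finally, these cells are rare, so individual counts will be noisy. Each pup supplies both samples, however, which cancels much of the variation between animals. If neither site were better, eight independent pups would all favor the same one only about once in 128 tries. Thetis cell numbers change quickly around weaning, but our conclusion is confined to two weeks, when subset IV is well represented.

Yes, with that result we could confidently conclude that the mesenteric nodes are the better source at this age, and plan our sorts around them.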